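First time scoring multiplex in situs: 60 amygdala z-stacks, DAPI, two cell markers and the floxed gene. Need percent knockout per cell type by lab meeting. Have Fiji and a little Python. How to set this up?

I'd segment nuclei with Cellpose, count dots in Fiji and summarize in Python. Use one plane or a thin projection per stack, since full projections merge neighboring cells. Expand the DAPI outlines by about 2 microns, then count dots per cell in each channel with Find Maxima. QuPath does the same with less scripting if time is tight.

Set thresholds from your negative control, check them against about 100 hand-scored cells, then batch all 60 blind with fixed settings. Classify cells using only the two markers.

For each mouse and cell type, calculate the fraction positive for the floxed gene. Percent knockout is 100 × (1 − knockout fraction / mean control fraction), which allows for cells that never expressed it. Use Cre-negative mice as controls, since the untargeted cell type may lose signal too. Deleted cells can still score positive, so if you have germline-null tissue, first subtract its positive fraction from both fractions. Plot one point per mouse, and save raw counts so you can revisit cutoffs.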